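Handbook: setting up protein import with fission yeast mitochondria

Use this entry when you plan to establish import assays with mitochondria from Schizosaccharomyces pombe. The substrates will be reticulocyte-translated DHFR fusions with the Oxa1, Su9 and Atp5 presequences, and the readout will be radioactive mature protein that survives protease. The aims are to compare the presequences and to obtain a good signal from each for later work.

1. Keep all three precursors in their lysate for the comparison. The conventional preparation uses ammonium sulfate precipitation and 8 M urea. With budding yeast mitochondria, this reduces Oxa1 and Su9 import and increases Atp5 import, wiping out Oxa1's lead over Atp5. Step 6 checks the response in your organism.

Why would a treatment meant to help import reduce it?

The cause has not been settled. The treatment may remove useful lysate factors such as TOMM34, a co-chaperone that binds the Oxa1 presequence and supports import of the untreated fusion. Alternatively, the precursor may aggregate during precipitation or on dilution from urea. Neither step can be assumed safe alone.

2. Prewarm 50 µg of mitochondria for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH, so that import can begin at once. These are budding yeast conditions, so confirm that they work with your preparation.
3. Add lysate last, to 1% by volume. Oxa1-DHFR aggregates within ten minutes when diluted 100-fold at 30°C without mitochondria.
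4. Stop import at 5 or 15 minutes by diluting tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4. Remove external protein with 100 µg/ml proteinase K for 30 minutes on ice, then add 2 mM PMSF to stop digestion.
5. Run input lanes to normalize the signals, and a control without membrane potential to confirm that protection reflects import.
6. Test yield separately. Split one translation, denature one portion, and import equal inputs side by side at your intended time and temperature, with the same controls. Presequence strength alone will not predict the outcome.
7. Adopt denaturation for yield only where it gives more protected mature protein. Report the presequence comparison from untreated samples in every case.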